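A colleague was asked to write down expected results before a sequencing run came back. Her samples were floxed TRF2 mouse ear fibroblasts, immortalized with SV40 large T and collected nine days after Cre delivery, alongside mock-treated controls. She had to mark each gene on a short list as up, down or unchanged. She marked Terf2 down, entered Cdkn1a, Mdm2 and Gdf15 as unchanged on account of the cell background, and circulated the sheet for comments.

The telling detail is that these cells were immortalized with large T, so they should still carry the p53 gene. Her entries treat them as knockouts. Enough inhibition to keep a culture growing may be too little when many chromosome ends have been signaling damage for over a week.

She should change all three entries to up. Cdkn1a could be one of the strongest hits, while the size of the Mdm2 increase is harder to call. She should also expect the p53 target set to rise and proliferation to stop. The evidence is too narrow to supply fold changes, and large T may still dampen the response, so qPCR against her mock-treated samples should settle the magnitude.

When the reads arrive, she should verify the deletion, rank the genes from most induced to most repressed, and test the Hallmark p53 set for enrichment. Several targets should agree, because Cdkn1a has other regulators. Until that is done, she should not explain any unchanged gene by saying that p53 was inactive.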